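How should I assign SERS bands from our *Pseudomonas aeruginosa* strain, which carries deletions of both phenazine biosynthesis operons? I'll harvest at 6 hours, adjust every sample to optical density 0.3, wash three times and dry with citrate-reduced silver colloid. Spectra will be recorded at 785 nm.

Variable cell loading often complicates assignments, but you are holding it constant.

Drying washed cells does raise another possibility, since damaged cells can release products that rinsing seemed to have removed. That is probably why pyocyanin can dominate 6-hour spectra of producing strains, whatever the broth looks like. However, cells must make the pigment before they can release it. Pyocyanin is a phenazine, and your strain lacks both operons needed to build it.

Use the usual nucleobase assignment, and keep your harvest time. Run standards on the same colloid and compare whole patterns, starting with the guanine-related band near 663 cm⁻¹, adenine near 735 and uracil near 799. You don't need a pyocyanin standard or a search for a pigment-free growth phase.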